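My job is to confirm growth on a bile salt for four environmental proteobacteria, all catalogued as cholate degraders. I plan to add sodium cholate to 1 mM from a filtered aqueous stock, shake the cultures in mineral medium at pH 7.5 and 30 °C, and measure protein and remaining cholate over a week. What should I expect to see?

Several organisms will get their substrate in just one way, which makes me wonder whether one could fail for want of a different presentation. That happens with actinobacteria on cholesterol or testosterone, where a given pair may need methyl-β-cyclodextrin or tyloxapol, whichever steroid is the more soluble.

Both of those are poorly soluble solids, though. Sodium cholate at this concentration and pH is fully dissolved, plain aqueous medium is the standard way to grow bacteria on it, and I know of no reported carrier requirement for it.

I therefore expect protein to rise as cholate disappears. I'll go ahead without carriers, subtracting protein in steroid-free cultures and measuring removal against uninoculated flasks as usual.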